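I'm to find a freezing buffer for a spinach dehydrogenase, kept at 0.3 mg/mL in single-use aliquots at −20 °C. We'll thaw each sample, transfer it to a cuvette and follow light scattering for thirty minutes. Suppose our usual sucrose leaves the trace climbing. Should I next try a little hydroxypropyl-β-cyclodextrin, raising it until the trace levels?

Repeated thawing would be the usual suspect, but these aliquots thaw only once. I'm more bothered that I'd be accepting a sign of success in place of the product I need. Such signs flatter, because they can hold while a harder requirement fails. Microchannels cast in a water-softening polymer can copy their mold beautifully, then lose much of their depth during soaking and sealing.

My level trace would require only that aggregates stop growing. Those formed in the freezer could remain, and I'd overestimate recovery. This cyclodextrin can flatten one enzyme's trace at 1 mM while nearly everything precipitates, although low doses do help some proteins.

So neither flatness nor dose will tell me what's rescued. I'll take both additives from well below 1 mM to tens or hundreds of millimolar, ultracentrifuge, and compare supernatant absorbance with never-frozen enzyme. I'll choose whichever brings the loss to zero, even if that's sucrose.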